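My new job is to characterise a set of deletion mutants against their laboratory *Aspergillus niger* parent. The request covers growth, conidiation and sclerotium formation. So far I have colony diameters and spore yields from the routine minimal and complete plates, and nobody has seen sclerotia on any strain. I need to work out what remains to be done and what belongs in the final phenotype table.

Writing "no effect on sclerotia" would pass off an untested trait as a normal one, and writing "cannot be assessed" would give up too soon. The parent makes essentially none on these plates, so even a completely defective mutant would match it.

I need a dedicated set of malt extract plates containing 10 mL Triton X-100 per litre, which should make the parent produce sclerotia freely. It is tempting to add the detergent to our routine media, but neither supports induction. I will spread 25–100 conidia per plate, incubate at 30°C, and count at the colony margins on day 6, expressing the result per well-separated colony. A second look on day 14 will catch latecomers, and malt plates without Triton will expose any spontaneous producers.

Since the response varies, I want about three independent runs with the parent on the same batch each time. I will trust a mutant's zero only if the parent responded and the mutant grew adequately on detergent. My column will be headed "Triton-induced sclerotia", and I will make no claim about fertility.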